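How do you know that a gene switch is off? A tetracycline-controlled switch that behaves well in E. coli can run almost fully on in Pseudomonas putida without inducer, possibly because there is too little repressor. The untreated culture is then useless as a negative control. Whenever "off" is taken on reputation, an active system may be serving as zero.

Consider a case from worm genetics.

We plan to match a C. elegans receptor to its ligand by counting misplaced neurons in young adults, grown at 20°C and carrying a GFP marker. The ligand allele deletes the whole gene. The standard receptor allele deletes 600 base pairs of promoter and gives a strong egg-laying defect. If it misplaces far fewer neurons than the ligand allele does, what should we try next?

The promoter deletion, like the uninduced switch, is trusted to silence an intact coding sequence. Any receptor still made could guide many neurons correctly, understating the gene's contribution and inviting a search for a second receptor. The egg-laying defect is no assurance, since tissues can need different amounts.

In this worm that is only a suspicion, but flies provide a precedent. The classic draper Δ5 "null" retains protein and usually permits normal axon pruning, whereas a coding null disrupts it with complete penetrance.

Test a verified protein null before pursuing redundancy. Here the remedy is to remove the gene, rather than improve its repression. Delete the coding region and confirm protein loss at the stage when the neurons move. Score this strain alongside the old allele, the ligand mutant and wild type, and confirm by rescue. Build double mutants only if the verified null remains milder than the ligand mutant.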